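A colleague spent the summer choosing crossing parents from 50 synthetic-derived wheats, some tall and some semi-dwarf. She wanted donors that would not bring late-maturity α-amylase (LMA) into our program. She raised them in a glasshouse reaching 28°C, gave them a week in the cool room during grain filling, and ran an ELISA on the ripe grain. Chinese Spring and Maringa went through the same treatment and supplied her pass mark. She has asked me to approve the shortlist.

I would hold the shortlist, because the pass mark may be too generous. Both standards owe their resistance to LMA-1 on chromosome 7B, and such wheats can express LMA when warm growth is followed by chilling. Their raised readings could let susceptible donors through.

I recommend this rerun.

1. Use Hartog and Janz as negatives, since they normally stay low after a shock.
2. Replicate every control with and without chilling, including a susceptible tall and a susceptible semi-dwarf.
3. Accept the run only if the chilled negatives remain near their unchilled values and the chilled susceptibles read clearly higher.
4. Set the pass mark at the mean plus three standard deviations of the chilled negatives' log optical densities. This convention needs validating here.

She should keep Chinese Spring and Maringa outside that calculation. Laboratories disagree about the effect, and comparing their chilled and unchilled grain will show whether we have it. Narrowly failing talls deserve another test. Donors that fail only in summer should be regrown unshocked, with 22–23°C days and 15°C nights, because summer shocks can reorder lines.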